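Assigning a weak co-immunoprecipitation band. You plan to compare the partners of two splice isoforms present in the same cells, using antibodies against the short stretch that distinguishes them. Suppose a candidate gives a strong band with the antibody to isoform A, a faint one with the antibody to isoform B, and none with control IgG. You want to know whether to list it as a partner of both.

Listing it under both could credit B with a partner that belongs only to A. An isoform antibody can recover its target's relative: anti-LAMP2B ab18529 precipitates substantial LAMP2A, along with traces of the LAMP2A partners CD63 and Alix. Other isoform antibodies could share the fault. Such traces probably travel on the other isoform, bound directly by the antibody, or possibly in membrane that never fully dissolved.

To test your reagent, run anti-A, anti-B and matched IgG on equal shares of a single lysate. Probe the input and every eluate for the candidate and with an antibody specific for A. One that recognizes both isoforms cannot settle the matter. Count the anti-B capture as mixed if it contains more A than the IgG control does.

For mixed capture, a repeat in cells deficient in A alone is worth attempting first. Check that B and the candidate are still in the input. Recovery above background then shows that A is dispensable. Until you have that evidence, keep the candidate unassigned and state that anti-B also recovers A.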